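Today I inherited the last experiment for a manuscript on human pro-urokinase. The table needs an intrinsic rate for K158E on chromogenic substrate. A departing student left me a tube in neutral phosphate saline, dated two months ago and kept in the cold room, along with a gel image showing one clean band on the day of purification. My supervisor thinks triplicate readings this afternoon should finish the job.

That gel tells me nothing about today's contents. Although K158E resists plasmin, urokinase itself seems to open the bond after residue 158 slowly in the cold. Triplicates could give me a very precise measurement of accumulated two-chain enzyme.

I will ask for time to make new protein and add 10 mM benzamidine as soon as it is dialyzed into PBS at pH 7.4. On measurement days, I will concentrate an inhibited aliquot, strip out the benzamidine by gel filtration, and read it without delay, discarding the excess. My conditions will be 100 nM protein and 50 µM S-2444 at 37 °C, with blank and two-chain controls. Reducing and nonreducing gels will accompany each run, since filtration leaves activated enzyme in the sample.

The evidence behind my worry is modest, so comparing the old tube with fresh material is worthwhile. I also need to confirm that the inhibited stock stays at its starting activity, and replace it if it drifts upward. Should fresh protein be indistinguishable from background, the table gets an upper bound.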